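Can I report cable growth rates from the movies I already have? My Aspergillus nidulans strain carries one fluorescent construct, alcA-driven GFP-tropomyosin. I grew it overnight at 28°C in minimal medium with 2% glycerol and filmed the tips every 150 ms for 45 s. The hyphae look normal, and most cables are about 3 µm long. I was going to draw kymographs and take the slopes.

Yes, go ahead with the kymographs.

The time to worry about glycerol cultures is when alcA drives Lifeact. That probe stabilizes actin even at derepressed levels, slowing elongation around sixfold, and its expression has to be lowered with 2% threonine plus 0.01% glucose. Your only label is tropomyosin, for which 2% glycerol gives approximately native expression. Keep your medium. The threonine and glucose mixture would leave you without clear cables, while threonine alone would roughly halve their elongation rate.

Choose cables that remain in focus, draw a line along each, and follow its end in the kymograph. The rate is the change in length divided by the elapsed time, which for you is the number of frame intervals multiplied by 0.15 s. Analyze growing and shrinking stretches separately, and note the length just before each cable disassembles.

Speeds in the neighborhood of 0.4–0.6 µm/s would be ordinary, and your tip shapes and cable lengths are already as expected. Report the marker, medium and temperature, along with how many cables and hyphae you measured.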